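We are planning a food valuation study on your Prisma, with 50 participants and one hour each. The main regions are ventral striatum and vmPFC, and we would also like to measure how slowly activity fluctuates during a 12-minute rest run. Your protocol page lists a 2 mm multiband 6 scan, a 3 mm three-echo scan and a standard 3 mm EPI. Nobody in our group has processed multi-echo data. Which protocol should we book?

Book the 3 mm three-echo scan. Its short first echo recovers some of the signal that vmPFC loses near the sinuses, and multiple echoes help separate slow BOLD fluctuations from drift and motion, which matters for your rest measure. The resolution is adequate for ventral striatum.

The processing is manageable for newcomers. fMRIPrep combines the echoes automatically, giving you one time series to analyze as usual for the task. For rest, add --me-output-echos, run tedana on those outputs, and inspect the components it rejects. Allow a week or two to learn this.

Ask for echo times near 13, 30 and 47 ms and a TR of about 1.5 s or less, using modest multiband acceleration. Collect field maps plus pulse and breathing recordings, and put rest before the food task to avoid carryover. Pilot two people through the whole pipeline, checking signal in both regions, before booking all 50. Poor signal can make vmPFC fluctuations look slower, though not in every dataset and perhaps less after tedana. Plot voxel timescales against temporal SNR, and adjust for it if they are related.

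The 2 mm multiband 6 scan is better if you need fine cortical patterns, but it tends to be noisy in deep structures such as ventral striatum. I'd use the standard EPI only to match an existing dataset or if the pilot fails, with slices tilted about 30 degrees from AC-PC to reduce orbitofrontal dropout.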